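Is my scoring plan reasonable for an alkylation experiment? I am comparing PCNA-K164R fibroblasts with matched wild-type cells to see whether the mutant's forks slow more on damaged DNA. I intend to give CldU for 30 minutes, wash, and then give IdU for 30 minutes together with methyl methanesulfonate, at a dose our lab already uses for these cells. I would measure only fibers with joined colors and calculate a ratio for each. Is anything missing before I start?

That plan suits your compound. The thing to ask about an alkylator is whether cells have to activate it. With one that needs activation, such as illudin S, slowing can develop for hours after washout, and it is worth separating the labels with a drug-free wait of about three hours. Methyl methanesulfonate (MMS) methylates DNA directly. Lesions begin forming during your IdU pulse, so you can keep the labels consecutive and score joined tracks.

Here is how I would run it.

1. Prepare treated and untreated dishes of each genotype at similar, subconfluent densities. Dilute the MMS just before use.
2. Incubate every dish in 25 µM CldU for 30 minutes, with no MMS present.
3. Wash quickly with warm medium so that the cells do not cool.
4. Go straight into 250 µM IdU, with or without your established MMS dose, for another 30 minutes. Stagger the dishes if necessary to keep the timing exact.
5. Stop with cold PBS, collect the cells, and prepare and stain your spreads.
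6. Without knowing the sample identities, select untangled fibers with one CldU segment joined to one IdU segment. Record IdU length divided by CldU length for each.
7. Repeat on separate days, and summarize each condition by its median ratio on each day.

Check first that the untreated ratios are close to one in both genotypes. Next, ask whether MMS reduces the ratio further in the mutant than in wild type, relative to their own untreated controls. Base the statistics on independent experiments, since fibers from one dish share the same handling.

A reproducibly larger reduction would support a need for PCNA modification at K164 in keeping forks moving under this treatment. An unlabeled wait would only cost you the before-and-after comparison at individual forks and allow time for some lesions to be repaired.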